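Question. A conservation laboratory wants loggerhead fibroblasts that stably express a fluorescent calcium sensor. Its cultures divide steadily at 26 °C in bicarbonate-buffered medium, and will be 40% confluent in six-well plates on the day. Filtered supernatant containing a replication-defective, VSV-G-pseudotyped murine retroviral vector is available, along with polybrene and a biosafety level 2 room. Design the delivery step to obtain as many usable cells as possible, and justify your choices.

Model answer. Murine retroviral vectors are well known for needing dividing cells, but these cultures are proliferating and have room to continue.

The harder issue is that the procedure joins two systems with different thermal histories. When a brief operation depends on one organism's machinery inside another's cells, the best conditions for long-term upkeep may be poor ones for that operation. Here upkeep favours 26 °C, at which the mammalian vector performs badly, probably because enzymes such as integrase are less active. Staying cool to spare the cells would sacrifice many potential sensor-bearing cells, and could make the construct appear faulty.

The design should therefore specify infection and growth temperatures separately. It is an empirical property of loggerhead fibroblasts that they withstand overnight warming, with delivery reaching something like one cell in three, although the supporting evidence is slight.

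Add 1 mL each of supernatant and complete medium per well, with 4–8 µg/mL polybrene. Hold the plates at 37 °C in humidified 5% CO₂ for 12–20 hours, sixteen being convenient. Then exchange the inoculum for 2 mL of fresh medium, return them to 26 °C, and assess sensor expression after three days and again after five to seven.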